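An aphid researcher would naturally assume that pouring liquid nitrogen right onto the insect best preserves its mouthparts in the leaf. I read that this tends to wrench them out instead. Freezing through the leaf helps, but many insects still come loose, so spare attempts are essential.

Membrane makers similarly keep fresh molybdenum disulfide coatings wet to protect the pores, yet those coatings can lift in water, probably because they never settled tightly against the support. In both fields, liquid carries off the part that matters.

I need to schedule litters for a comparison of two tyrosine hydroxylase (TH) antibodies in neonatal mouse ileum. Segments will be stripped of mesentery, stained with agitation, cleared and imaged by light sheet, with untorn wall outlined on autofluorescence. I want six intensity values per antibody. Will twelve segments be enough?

My count presumes that every specimen keeps its layers, although pulling and soaking can separate them. My equivalent of the coating is the outer muscle, which takes the myenteric plexus along as the aphid takes its mouthparts. A peeled segment would probably read dim, and I might reject a good antibody. Worse, it could look intact and be counted among my six.

I can borrow the aphid workers' spare attempts, but not their success rate, so I need a pilot. I'll inspect coded 3D surface reconstructions for missing muscle and accept only wall with both myenteric and submucosal plexuses complete. With TH on screen, I'll also trim incoming bundles, which inflate the mean. Then I'll divide twelve by the fraction of segments with usable wall, add a margin, and process them all together, since replacements from a later run may differ in brightness.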